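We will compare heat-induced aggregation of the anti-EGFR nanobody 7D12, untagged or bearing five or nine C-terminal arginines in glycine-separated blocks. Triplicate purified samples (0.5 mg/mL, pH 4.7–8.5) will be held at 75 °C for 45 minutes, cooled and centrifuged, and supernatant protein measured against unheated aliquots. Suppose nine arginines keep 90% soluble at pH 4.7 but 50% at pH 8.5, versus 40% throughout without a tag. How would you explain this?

I picture one nanobody molecule, at roughly 30 micromolar, warming to 75 °C. Within minutes it is probably largely unfolded, and it spends the rest of the incubation meeting neighbors with its hydrophobic core exposed. If it avoids sticking, it can refold on cooling and stay in the supernatant. With nine arginines, it approaches each neighbor carrying a strongly hydrated, repulsive tail.

At pH 4.7, its histidines and some carboxylates are protonated, adding to that positive charge. At pH 8.5, the arginines remain charged, but the histidines are neutral and the carboxylates fully negative. Net repulsion falls, and the tail may also bind acidic patches on neighbors. Hot alkaline conditions additionally favor deamidation and disulfide scrambling, making encounters less reversible. Without the tag, the molecule apparently has too little charge to protect it at any pH tested.

I wonder whether the tag could have changed the fold or abolished binding, spoiling the comparison. It would have to substantially disrupt the domain, which seems unlikely for a flexible extension at the C-terminus, the opposite end from the binding loops. Binding also plays no part in this readout, and each construct is compared with its own unheated aliquot. I also consider whether the cooled molecule could be soluble yet misfolded, or sitting in a small oligomer. That is possible, but it limits claims about recovered activity without undoing the large difference in precipitation.

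I would explain the result as charge-dependent protection against aggregation of the heat-unfolded protein. The tag cuts the insoluble fraction from 60% to 10% at pH 4.7, where net positive charge is greatest, but only to 50% at pH 8.5, where repulsion is weaker and chemical damage probably contributes. No increase in melting temperature is required, and I would expect five arginines to give intermediate protection, most clearly at acidic pH.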